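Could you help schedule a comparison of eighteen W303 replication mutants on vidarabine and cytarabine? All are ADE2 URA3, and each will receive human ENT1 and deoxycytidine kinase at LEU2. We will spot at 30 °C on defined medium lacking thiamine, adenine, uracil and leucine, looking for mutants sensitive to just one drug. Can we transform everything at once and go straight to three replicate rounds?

Your schedule assumes that one enzyme will switch on two different compounds adequately. Where it favours one, a comparison of their effects partly measures that preference. The bias recurs in every round, so replication only makes it more convincing.

Deoxycytidine kinase (DCK) works well on cytarabine and relatively poorly on vidarabine, and yeast's own adenosine kinase won't usefully fill the gap. I can't tell you how large the shortfall would be, but you risk a list of apparently cytarabine-specific mutants that simply saw too little active vidarabine.

Change the construct before booking the rounds. On your medium, adding the first phosphate is the chief barrier for both drugs, and native transport is adequate. Replace ENT1 with human adenosine kinase (ADK), which together with DCK sensitises cells to both. Put ADK between the TEF1 promoter and CYC1 terminator, and DCK between the ADH1 promoter and terminator.

Then allow a five-day pilot, spotting threefold dilutions of the engineered parent, a kinase-free control and an engineered Pol δ proofreading mutant. Titrate each drug separately, beginning near 10–20 μM, and pick doses that inhibit the mutant but spare the parent. Transform the panel next, and start your three rounds once blots show comparable levels of both kinases throughout.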